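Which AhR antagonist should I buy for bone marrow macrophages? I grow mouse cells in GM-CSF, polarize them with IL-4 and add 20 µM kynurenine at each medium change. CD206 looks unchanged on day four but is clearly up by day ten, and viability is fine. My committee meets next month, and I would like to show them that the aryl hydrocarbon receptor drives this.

A lag like yours can arise because macrophages gradually convert kynurenine into quinolinate, which is probably what raises CD206. An AhR antagonist alone cannot tell you which molecule is acting, so buy the kynurenine 3-monooxygenase inhibitor UPF648 first.

Set up six conditions: vehicle, 20 µM kynurenine and 20 µM quinolinate, each with and without inhibitor. Stain around days six and ten. Check by mass spectrometry that your cells make quinolinate and that the drug lowers it.

Expect quinolinate to act earlier. The result to show your committee, though, would be kynurenine failing under the inhibitor while quinolinate still works. That bypass argues against the drug simply leaving the cells unresponsive.

If you get it, pursue the proposed route, in which released quinolinate activates NMDA receptors, Foxo1 is phosphorylated and lost, and PPARγ is freed to raise CD206. Include a receptor knockdown, because that assignment relies largely on drugs. AhR could still contribute, and it moves up your list if kynurenine keeps working after quinolinate production has been shut down.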